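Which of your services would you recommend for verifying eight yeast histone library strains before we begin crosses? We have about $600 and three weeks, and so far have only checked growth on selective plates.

I'd spend the money on a ploidy check and Sanger sequencing of the mutated histone gene in all eight strains. I'm an AI assistant and don't offer lab services, but a university core can usually do both, and Azenta or Eurofins can do the sequencing. Sixteen reads typically cost about $80 to $160, so with primers, PCR and cleanup you should stay under $350, leaving enough for an hour or two of flow cytometry, though do confirm current prices.

1. In the first week, streak each strain for single colonies and order primers. Freeze the isolate you test and use that same one for crosses.
2. Measure DNA content by flow cytometry beside known haploids and diploids. Histone library strains can become diploid yet keep their markers and still mate, giving triploids whose dead spores can be mistaken for synthetic lethality.
3. Amplify the whole mutant gene, including the library's wild type as a control. Use at least one primer specific to the library cassette or plasmid, because yeast has two loci for each core histone and you could otherwise amplify the wrong one.
4. Sequence the cleaned products in both directions, with primers about 100 bp outside the coding region so that tail mutations avoid the poor start of the read. Results usually take a few days. Inspect the traces for mixed peaks, which suggest a mixed culture or a second copy.
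5. In the second week, confirm the expected native histone deletions by junction PCR, since a remaining wild type copy can mask your mutation. Check mating type with tester strains too.
6. Keep the third week for repeats. If a strain is wrong, test two more colonies from the original stock and request a replacement straight away. If it is diploid, start integrating the allele into a fresh haploid.

If the alleles are on plasmids, whole plasmid sequencing at roughly $15 to $30 each is a good alternative, after recovering them in E. coli. Whole genome sequencing is better if you suspect aneuploidy or suppressors, but could use up both your budget and your time.

When planning the crosses, remember that an ordinary partner brings in wild type histone genes, so you will need to follow both loci in the spores.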